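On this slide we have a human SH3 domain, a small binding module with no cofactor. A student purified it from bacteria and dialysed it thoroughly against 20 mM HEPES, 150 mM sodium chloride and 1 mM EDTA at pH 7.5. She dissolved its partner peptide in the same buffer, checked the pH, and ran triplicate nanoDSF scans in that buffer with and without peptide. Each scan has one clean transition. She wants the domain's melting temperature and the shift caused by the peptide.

Curves like these arise because heating unfolds the protein and changes the surroundings of its tryptophans, altering the ratio of fluorescence at 350 and 330 nm. Anything that preferentially binds the folded state moves the transition upward.

Sometimes that includes stray zinc or another metal, picked up from reagents by surface histidines and carboxylates. This is a concern when nothing in the solution competes for the metal, and you would then compare untreated samples with Chelex-treated protein and ligand.

But look at her buffer. The domain was dialysed and measured in 1 mM EDTA, and the peptide was dissolved in it too. At pH 7.5, that much chelator ties up exchangeable trace metal from either source, so she has no reason to add a resin step.

She can analyse the scans she has. She takes each Tm from the peak of the first derivative, averages the triplicates, and calculates Tm(with peptide) − Tm(alone). She reports both numbers with their scatter, the buffer, the concentrations and the ramp rate. An increase well beyond the scatter supports binding.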